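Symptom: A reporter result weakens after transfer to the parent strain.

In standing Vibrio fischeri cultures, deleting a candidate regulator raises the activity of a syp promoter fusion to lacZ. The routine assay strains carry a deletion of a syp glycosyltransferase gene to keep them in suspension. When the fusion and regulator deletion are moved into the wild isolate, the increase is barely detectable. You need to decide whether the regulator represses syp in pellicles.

The responsive strains lack an enzyme from the very pathway being reported on. Such a deletion can change a regulator's effect even though it removes no known regulator, so the tidier result may not describe pellicles.

Remedy: Grow wild type, each single mutant and the double mutant side by side without shaking. Because clumps can also distort readings, homogenize whole cultures and compare duplicate aliquots. If clumps remain, lyse completely and normalize every strain to lysate protein.

State the fold change and absolute difference for each background, and test the interaction by two-way ANOVA on log activity. Let the pair with intact syp genes determine your conclusion about pellicles.

If the backgrounds now agree, the routine strains are usable under these conditions. If they still differ, reconstruct the strains to rule out stray mutations, and label a persistent effect background dependent. Where the intact pair changes little, examine cellulose with its own deletion and reporter.

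This behavior is thinly documented and unexplained, so measure it for each new regulator.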